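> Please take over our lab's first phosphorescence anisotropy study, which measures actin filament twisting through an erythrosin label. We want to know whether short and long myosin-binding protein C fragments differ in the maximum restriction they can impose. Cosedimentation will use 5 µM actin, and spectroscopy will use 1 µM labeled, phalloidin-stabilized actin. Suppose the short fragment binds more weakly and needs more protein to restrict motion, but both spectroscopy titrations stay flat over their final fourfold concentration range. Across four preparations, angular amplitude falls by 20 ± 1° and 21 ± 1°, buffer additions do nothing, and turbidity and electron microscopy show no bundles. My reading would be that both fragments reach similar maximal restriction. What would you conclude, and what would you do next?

Comparing maximal effects by phosphorescence anisotropy requires that each titration reach its limit and that the signal report motion within individual filaments. The proposed reading depends on whether those conditions hold for both fragments.

Weaker binding could leave the short fragment below saturation, particularly because spectroscopy uses 1 µM actin and cosedimentation uses 5 µM. Equal mixing ratios would not give equal occupancy in the two assays. That would matter for restriction per bound molecule, but the question concerns the maximum, and each spectroscopy titration is flat over its own final fourfold range. No occupancy estimate needs to be transferred between assays.

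Bundling could immobilise actin and make different fragments look alike, and myosin-binding protein C fragments are known to be capable of crosslinking filaments. Here, however, both turbidity and electron microscopy show no bundles. Dilution or handling effects are answered by the inert buffer additions, and agreement across four preparations makes a peculiar batch unlikely.

Phalloidin itself alters actin dynamics, so it could influence the size of the response. It is common to both titrations, though, and the filaments clearly retain enough motion to lose about 20°. A shared instrumental limit is conceivable, but nothing stated points to one. Anisotropy is an intensity ratio whose upper bound corresponds to a probe immobile on the measured timescale, so even reaching that bound would represent similar maximal restriction of this motion.

The remaining issue is precision. The reductions differ by 1°, with an uncertainty of about 1.4° if the quoted errors are independent. A difference of a few degrees remains possible, but a large one is poorly supported.

The reading therefore stands with good confidence: both fragments impose similar maximal restriction on the microsecond twisting of labeled, phalloidin-stabilized actin, and the short fragment needs more protein, consistent with its weaker binding. This does not imply identical binding contacts. The next step is to complete the planned cosedimentation analysis and write up the plateau amplitudes and binding affinities as separate results, with no additional experiment needed for this question.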